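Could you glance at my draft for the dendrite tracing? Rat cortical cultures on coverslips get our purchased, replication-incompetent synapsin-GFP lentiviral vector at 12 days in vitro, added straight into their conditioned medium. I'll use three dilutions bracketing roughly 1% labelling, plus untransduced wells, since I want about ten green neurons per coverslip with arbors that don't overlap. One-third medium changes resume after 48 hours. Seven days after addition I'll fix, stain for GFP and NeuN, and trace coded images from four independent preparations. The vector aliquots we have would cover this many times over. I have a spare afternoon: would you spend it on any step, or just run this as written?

The vector goes from an aliquot through dilution into conditioned medium. Some will lose activity or stick to plastic, but three dilutions allow for modest losses, and there is plenty of stock. Could feeding wash it away too soon? Most productive entry should be over by 48 hours, so the partial changes are harmless.

Once inside a cell, can it travel further? It cannot replicate, so labelling will not spread to neighbours. Some will enter glia, but the synapsin promoter favours neurons and NeuN confirms their identity. Seven days of expression followed by antibody staining should reveal dendrites even from a single integrated copy, while the untransduced wells show the background.

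How many green cells does that leave under the microscope? Ten neurons at 1% labelling implies only a thousand neurons on the coverslip. The draft gives no plating density, but cortical coverslips commonly carry tens of thousands. With 50,000 neurons, 1% would give 500 green cells, and ten would correspond to 0.02%.

Would the bracket absorb that difference? In this example, even a tenfold step below the centre leaves about fifty cells. Some would be traceable, but the whole series would sit above your target. At 500 cells on a 12 mm coverslip, nearest neighbours would average roughly a quarter of a millimetre apart, close enough for many arbors to cross. Choosing only the isolated ones would then risk favouring small neurons, a bias that coding the images and using four preparations would not remove.

Does settling this need a pilot? The neuron count can be estimated from your plating records, and the dilution series already serves as a titration, so another week of waiting would add little.

Before adding vector, divide ten by the approximate number of neurons per coverslip. If the answer is near 1%, run the draft as written. If it is much lower, as I expect, centre the three dilutions on that fraction and keep everything else. That takes five minutes, and the rest of the afternoon is yours.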